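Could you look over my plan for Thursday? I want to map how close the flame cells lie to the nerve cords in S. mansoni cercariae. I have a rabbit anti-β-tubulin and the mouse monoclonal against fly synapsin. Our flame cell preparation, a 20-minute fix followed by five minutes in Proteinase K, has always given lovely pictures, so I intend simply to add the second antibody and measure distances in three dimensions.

Build this double stain around synapsin, because the more sensitive target must decide the preparation. Your digest suits flame cells but weakens synapsin labeling, probably through epitope destruction. You could end up with beautiful cilia and no cords to measure from.

On Thursday, mix the larvae vigorously with an equal volume of 8% formaldehyde in artificial pond water and leave them for 2 hours. Rinse in PBS with 0.3% Triton X-100. Replace the digest entirely with 20 minutes in 1% SDS in PBS. Rinse, block for about 2 hours, and add both primaries overnight at 4 °C.

On Friday, wash for over 2 hours and add distinguishable secondaries at 1:400–1:500 for another cold night.

Before measuring, confirm that the neuropil, head commissures and both tail cords are visible. Tubulin may now appear in nerves too, since digestion often removes that labeling, so identify flame cells by their ciliary tufts. I cannot predict how your rabbit antibody will behave, so also try it alone on digested and undigested aliquots.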